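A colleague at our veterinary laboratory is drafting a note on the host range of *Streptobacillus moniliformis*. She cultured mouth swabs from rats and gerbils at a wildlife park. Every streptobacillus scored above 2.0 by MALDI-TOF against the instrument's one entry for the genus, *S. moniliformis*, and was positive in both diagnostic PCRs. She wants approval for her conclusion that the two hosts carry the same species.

That conclusion needs species names, and her results establish only the genus. A sister species can share enough protein peaks and primer sites to pass all three tests, and it has no library entry to attract a better match. The hosts could therefore carry different species. She should record "*Streptobacillus* sp." throughout, including for the rats, and put the presumptive name in her notes.

Next, she should compare nearly complete 16S sequences, including the first 300 bases, with type strains. True members should be almost identical, while sisters can exceed 98%. She should then align and concatenate *groEL*, *recA* and *gyrB* and build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Only isolates inside the *S. moniliformis* cluster count towards its host range. Doubtful ones need average nucleotide identity calculated against the type strain in both directions, with 95–96% as the boundary.

Laboratories report mixed results on such false matches, so her names may hold. She should check them against the tree before submitting.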